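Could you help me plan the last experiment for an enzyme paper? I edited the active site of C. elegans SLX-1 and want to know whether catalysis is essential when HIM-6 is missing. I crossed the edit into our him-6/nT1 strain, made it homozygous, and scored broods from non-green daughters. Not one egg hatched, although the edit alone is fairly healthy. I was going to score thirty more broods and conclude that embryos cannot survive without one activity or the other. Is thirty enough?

Rebuild the strain with your edit over GFP-marked hT2 and him-6 homozygous before scoring any more broods. The mother's balancer can influence apparent viability in daughters that lack it. Even the ordinary slx-1; him-6 mutant looks fully lethal from nT1, yet about one egg in five or six hatches when it comes from hT2. Thirty more broods with the same ancestry cannot expose that.

Outcross at least four times first, and freeze the new stock early. Pick non-green L4s from green mothers and measure the hatched fraction in that generation only. Compare it with the viability of your edit alone multiplied by that of him-6 alone. Also try to keep an unbalanced line going, genotype its survivors, and repeat with an independent active-site allele.

Your edit could behave differently, and the balancer effect is unexplained and rests on limited evidence. If both routes give zero, your claim is much stronger. Otherwise, report both and favor the result supported by propagation and the second allele. Until then, name nT1 as a possible contributor.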